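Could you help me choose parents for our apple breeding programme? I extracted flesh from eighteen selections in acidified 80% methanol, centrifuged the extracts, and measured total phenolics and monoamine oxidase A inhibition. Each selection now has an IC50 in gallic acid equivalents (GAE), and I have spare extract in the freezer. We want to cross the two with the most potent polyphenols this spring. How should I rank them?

Check the extracts for protein before you rank them. Thaumatin-like protein from apple can survive acidified methanol and centrifugation, and the isolated protein fraction inhibits monoamine oxidase A. An IC50 in GAE credits that inhibition to phenolics, so you could choose a parent for its protein.

1. Run extract equivalent to 20–35 mg of flesh per selection on reducing 15% SDS-PAGE, beside a sample buffer lane. Stain with Coomassie and look near 33 kDa.
2. Separate positive extracts by non-denaturing gel filtration on Superdex 75. Protein elutes near 0.6 column volumes. Polyphenols stick, so collect past 1.3 volumes, release the remainder with 1 mL of 1 M NaOH, and neutralise it promptly.
3. Confirm that the polyphenol pools lack the band, and remeasure their GAE.
4. Assay crude extract, protein and polyphenol pools against matched buffer blanks. Rank the selections on their protein-free material, taking phenolic recovery into account.

Avoid subtracting a fixed percentage, because the activities may not add. The evidence covers only one cultivar, so let your gels show how your selections differ.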